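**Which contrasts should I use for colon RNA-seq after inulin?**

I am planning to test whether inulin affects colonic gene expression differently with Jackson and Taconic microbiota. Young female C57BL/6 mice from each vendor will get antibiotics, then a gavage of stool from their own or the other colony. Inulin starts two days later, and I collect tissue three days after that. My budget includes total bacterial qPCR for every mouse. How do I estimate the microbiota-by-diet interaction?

Fit recipient colony, donor community, diet and their interactions, accounting for cage. However, the donor label means something only if the mice carry that community when inulin begins. Gavage takes around a week, so your whole experiment would fall within the assembly period. Your qPCR could miss this, because surviving bacteria restore the total on their own.

For Taconic into Jackson, follow antibiotics with one day of plain water, then put each recipient in a clean cage with an untreated, age-matched female donor. The community becomes donor-like in about a day, making day three a reasonable start. Give same-colony controls cage mates too, and keep all pairs together.

Pilot both directions for four weeks before paying for RNA-seq. One gavage direction can fail outright while its reverse succeeds, and you cannot count on co-housing to prevent that. Sequence stool at baseline, on days one and three, and weekly. Track donor and native variants, compare unweighted UniFrac distances to both untreated colonies, and include antibiotics-only mice. Estimate your interaction only for transfers that demonstrably take.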